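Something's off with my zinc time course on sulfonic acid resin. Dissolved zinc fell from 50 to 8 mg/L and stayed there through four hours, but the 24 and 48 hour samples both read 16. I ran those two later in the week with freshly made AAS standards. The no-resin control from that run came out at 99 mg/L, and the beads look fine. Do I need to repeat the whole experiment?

No, you probably only need to remeasure the late samples. Your control should read 50 mg/L but reads 99, so that run is high by a factor of two. Correcting for this turns 16 into about 8 mg/L, exactly your earlier plateau.

Most likely, the fresh standards are half their labeled strength, through a wrong pipette, flask or stock bottle. The other good candidate is a dilution mismatch, such as diluting the samples 50-fold but calculating for 100-fold.

Compare the raw absorbances from the two calibrations. If the new standards gave about half the signal, suspect their preparation. If the slopes match, check the sample dilutions and the factors entered in the software and spreadsheet.

Then remake the standards, verify them against an independent zinc standard, and read the 24 and 48 hour samples, the control and a four hour sample together. Dilute into the linear range, usually up to about 1 mg/L for flame AAS. Samples separated from the resin and acidified keep for months.

If nothing is left, report the late points relative to their control (84% removal) and note the correction, or repeat just those two points with a control.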